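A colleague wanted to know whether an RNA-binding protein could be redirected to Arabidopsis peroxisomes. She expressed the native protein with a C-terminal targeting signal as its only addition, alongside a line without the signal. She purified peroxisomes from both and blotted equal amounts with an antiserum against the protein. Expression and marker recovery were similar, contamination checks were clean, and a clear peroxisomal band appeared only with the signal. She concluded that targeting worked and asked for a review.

Her reading is sound. A blot can mislead when the protein carries an HA tag, since such a fusion may deliver RNA efficiently and be plentiful in total extract while barely appearing in peroxisomes, even with its own antiserum. That situation calls for judging import by signal-dependent cargo and loading extra protein for the fusion. Her protein has no epitope tag, so that concern does not arise. The band is clear, depends on the signal and comes from comparable preparations. She should report the blot as it stands and continue with the line.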